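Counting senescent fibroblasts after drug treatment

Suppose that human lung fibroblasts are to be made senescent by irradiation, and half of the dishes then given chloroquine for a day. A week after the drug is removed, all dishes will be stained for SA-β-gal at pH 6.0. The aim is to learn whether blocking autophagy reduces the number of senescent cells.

Counting blue cells may mislead. In doxorubicin-induced senescent HCT116 cells, a day of 10 nM bafilomycin A1 leaves staining almost absent a week later, although enlarged, polyploid, p21-rich cells remain. Whether chloroquine does likewise in fibroblasts is unknown, so test it. Stain treated and untreated irradiated dishes at washout and seven days later, and compare cell counts, size, DNA content and EdU uptake. If large, EdU-negative cells still stain, keep the marker. If they persist unstained while their chloroquine-free counterparts stay blue, drop SA-β-gal as a requirement and do not claim clearance.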